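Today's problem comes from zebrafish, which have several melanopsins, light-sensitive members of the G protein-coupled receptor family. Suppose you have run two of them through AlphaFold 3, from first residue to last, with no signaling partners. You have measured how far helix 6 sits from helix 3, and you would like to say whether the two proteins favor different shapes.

Before you trust those distances, display every residue. Melanopsins have long, floppy C-terminal tails, and AlphaFold 3 can tuck a receptor's tail into the cavity meant for its G protein. You supplied no partner, but the program may have improvised one.

Can't you just erase the tail, given its poor confidence? Think of plaster setting around a finger. Take the finger away and the hole stays. You have to make a new cast, which means removing the tail from the sequence and predicting again.

Start by counting the original models with tail residues in the cavity, and see whether they are wider than the others. We have no dependable figure for how often this happens, so look for yourselves.

Next, find the end of helix 8 using related structures and the drop in pLDDT, and cut just after it in both proteins. Make sure it still folds, and that cutting a few residues away gives the same picture.

At the other end, use the mature N-terminus. Any signal peptide comes off, and any cleavage product gets its own run. Record whether the N-terminus enters the ligand pocket.

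Now run twenty seeds, five models each, per protein. Measure two intracellular alpha-carbon distances, 3.50 to 6.36 and 5.58 to 8.47 in generic numbering, and two across the ligand pocket. Make a two-dimensional histogram for each pair, marking experimental active and inactive opsins.

Compare long with short first. If the opening goes away, suspect the tail. If it stays, consider N-terminal docking or training bias, because nothing guarantees closure. Only then compare the two shortened melanopsins.

What you get is a hypothesis for mutagenesis or a sensor, since these counts are not equilibrium populations. And remember that a real tail may regulate its receptor. If your question were how the phosphorylated tail binds arrestin, you would keep it and remove arrestin's autoinhibitory C-terminus instead.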